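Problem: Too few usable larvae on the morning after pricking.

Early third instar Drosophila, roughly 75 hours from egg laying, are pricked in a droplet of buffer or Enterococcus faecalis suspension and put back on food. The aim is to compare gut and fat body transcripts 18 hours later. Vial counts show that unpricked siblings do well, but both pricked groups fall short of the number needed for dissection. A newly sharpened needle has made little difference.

Likely cause: Internal pressure drives organs out of wounds made in watery media. Look for gut or fat body protruding just after pricking. Sharper needles will not reliably stop this.

Remedy: Wound the larvae while they are covered in mineral oil, using 50 µL on a pad of about eight parafilm layers. Apply bacteria beforehand by briefly dipping rinsed animals in the suspension (OD600 10 in PBS). Use clean oil for sterile and unpricked controls. Insert a tungsten point of about 1 µm laterally into abdominal segment 7 or 8. Hold every group on ice for ten minutes without removing the oil, reject larvae with exposed tissue, and move the rest to fresh food. At harvest, require a melanized clot on pricked animals.

Check: The improvement has not been quantified, so run oil beside your droplet method, scoring extrusion after the hold and survival overnight. Confirm infection by host-normalized 16S rRNA above the uninfected level, since sterile wounds also induce immune genes.

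If extrusion persists: Make sure the wound site is submerged, then examine needle depth.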